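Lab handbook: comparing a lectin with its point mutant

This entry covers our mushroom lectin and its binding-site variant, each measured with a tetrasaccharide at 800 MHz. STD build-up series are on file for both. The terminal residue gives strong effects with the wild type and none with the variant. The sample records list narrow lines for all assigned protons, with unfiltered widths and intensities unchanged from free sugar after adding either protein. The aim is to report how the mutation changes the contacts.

The terminal residue keeps its narrow, full-intensity lines with the variant. Missing STD can mislead when binding exchange selectively broadens a contact out of view, particularly at high field, and percentages must then be abandoned. The recorded line shapes exclude that problem for both proteins, so use the standard workup.

1. Calculate (I_off − I_on)/I_off for each resolved proton at every saturation time. All reference peaks are intact, so these ratios are meaningful.

2. Fit each measurable build-up to STD(t) = STD_max[1 − exp(−k_sat·t)] and take STD_max × k_sat as the initial slope. This reduces bias from unequal longitudinal relaxation.

3. Set the largest slope for each protein to 100% and scale the others to it. No lost signal distorts the choice of maximum.

4. Enter "no contact detected" for the terminal residue with the variant, because it is sharp and receives no observable saturation.

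5. Present the two percentage maps side by side, since both datasets qualify. Describe the change as a difference in contact pattern, because normalized values do not measure affinity.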